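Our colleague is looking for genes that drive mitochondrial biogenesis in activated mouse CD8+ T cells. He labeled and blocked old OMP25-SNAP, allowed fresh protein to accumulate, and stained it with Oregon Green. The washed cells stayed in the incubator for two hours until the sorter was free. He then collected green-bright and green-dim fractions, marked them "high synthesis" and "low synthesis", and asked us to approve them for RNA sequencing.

Hold the submission, because these fractions probably differ largely in turnover. Nearly all such cells label at first. Over two warm hours, a subset sends labeled mitochondria to lysosomes and turns dim. Genes associated with that clearance would be misread as genes associated with weak biogenesis. Sharing one incubation gives no protection, since the cells lose signal at different speeds.

To sort on synthesis, he should finish labeling when the instrument is ready, wash two or three times in cold buffer with five-minute spins at 4°C, and sort immediately with the sample chilled. Tagged cells must clearly exceed tag-negative and freshly blocked controls. If they do not, he should add washes or use less dye. He may find no distinct dim population at this point.

To interpret the existing fractions, he should also warm aliquots of the new preparation with 20 nM bafilomycin A or vehicle and read them at 30, 60 and 120 minutes. A dim population that emerges only with warming and shrinks with bafilomycin indicates clearance, even if rescue is incomplete. His original fractions could then serve a project on turnover.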